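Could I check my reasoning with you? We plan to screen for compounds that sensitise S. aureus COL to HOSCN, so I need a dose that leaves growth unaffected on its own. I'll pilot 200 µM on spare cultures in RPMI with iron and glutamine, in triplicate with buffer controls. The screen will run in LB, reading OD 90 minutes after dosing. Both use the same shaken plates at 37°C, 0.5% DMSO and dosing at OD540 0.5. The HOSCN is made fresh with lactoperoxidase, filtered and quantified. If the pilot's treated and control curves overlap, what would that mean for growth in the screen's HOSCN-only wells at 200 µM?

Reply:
Overlapping curves would tell you that COL tolerates 200 µM in your RPMI, so the question is whether the same addition gives the same exposure in LB. Temperature, DMSO, shaking and dosing density are matched. Fresh, quantified HOSCN with the enzyme filtered out should also give a consistent starting dose, so I wouldn't look for trouble there.

What happens after dosing is less alike. HOSCN is consumed mainly by thiols. RPMI has only a few micromolar glutathione and supplies its cysteine as cystine, whereas LB's yeast extract and tryptone are undefined and might remove more oxidant. That makes it tempting to treat RPMI as the harsher test. But many of LB's thiols will have oxidised during autoclaving and aeration, so you can't count on them to neutralise much of a 200 µM dose.

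The difference that worries me most is pH. Standard RPMI is buffered with bicarbonate, and in plates shaken in air it loses carbon dioxide and can climb towards pH 8 while your cultures grow to dosing density. LB starts near 7 and is weakly buffered, so its pH follows the cells' metabolism. HOSCN has a pKa around 5, meaning that one pH unit lower gives roughly ten times as much of the uncharged form that readily crosses membranes. Bacterial acid production may narrow the gap, but a dose that looks harmless in RPMI could still stall growth in LB. With a reading at 90 minutes, even a brief pause would leave a noticeable OD deficit.

So a clean pilot would leave growth in your HOSCN-only wells unresolved, with inhibition a real risk. I'm quite sure the result can't be carried across, though less sure which medium will prove harsher. Move the pilot into the LB you'll screen in, running a short dose series around 200 µM against buffer controls, and take the highest dose whose curve tracks the control through 90 minutes.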